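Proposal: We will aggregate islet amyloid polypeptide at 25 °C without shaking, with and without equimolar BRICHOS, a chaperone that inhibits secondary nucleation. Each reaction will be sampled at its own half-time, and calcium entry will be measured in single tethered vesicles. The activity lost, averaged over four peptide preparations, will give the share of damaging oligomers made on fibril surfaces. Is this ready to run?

Review: The obvious objection, that inhibited reactions simply run late, is met by sampling each at its own half-time. My concern is that a pathway's share is being defined by what one blocker removes. If a blocker also acts on a second process that feeds the readout, the subtraction credits both effects to its advertised target. Vascular physiologists meet this when they silence sensory nerves with capsaicin. The treatment also suppresses nitric oxide from the vessel lining, so the nerves appear responsible for too much of a dilation.

Here the second process would be the oligomers' attack on the membrane. A chaperone that disarms finished oligomers would inflate the secondary share, and might lead you to name the wrong pathway.

With Aβ42, BRICHOS does just this. One equivalent silences a strongly permeabilising population that comes mainly from primary nucleation, while the weaker, secondary product remains detectable. For your peptide this is only a suspicion, but any loss beyond what the slowed kinetics predict should suggest neutralisation. Please separate populations by influx per event, and add BRICHOS to preformed aggregates to see which lose activity. Then follow each from the early lag phase, add about 2% seeds to bypass primary nucleation, and repeat with a chemically unrelated inhibitor. Call a population secondary only if it rises with fibril mass, dominates after seeding and falls with the second inhibitor.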